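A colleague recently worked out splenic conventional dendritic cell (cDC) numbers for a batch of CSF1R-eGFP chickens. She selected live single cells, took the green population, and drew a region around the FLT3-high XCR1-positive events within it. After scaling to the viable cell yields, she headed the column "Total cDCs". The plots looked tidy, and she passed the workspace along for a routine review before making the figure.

Selecting green cells first is customary with reporter animals, but here it discards genuine cDCs. The transgene is an imperfect guide to CSF1R protein, and approximately a fifth of splenic cDCs have weak or absent eGFP while bearing the same amount of surface receptor as their green counterparts. Tidy plots cannot reveal the loss, because those cells were removed upstream. Her column actually describes reporter-positive cDCs.

She can repair it from the existing files, provided acquisition was not thresholded on eGFP. She should move the FLT3 versus XCR1 plot directly beneath live singlets and redraw the region around the distinct FLT3-high XCR1-positive cluster, leaving out weaker FLT3 staining. That region's share of live singlets, multiplied by the viable yield of the same preparation, gives the total.

An eGFP histogram belongs at the end, with its boundary set on a non-transgenic bird. It should now show a negative or low minority. Simply scaling up the old numbers would be unsafe, since evidence for the size of that minority is slim and it may differ with age or line.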